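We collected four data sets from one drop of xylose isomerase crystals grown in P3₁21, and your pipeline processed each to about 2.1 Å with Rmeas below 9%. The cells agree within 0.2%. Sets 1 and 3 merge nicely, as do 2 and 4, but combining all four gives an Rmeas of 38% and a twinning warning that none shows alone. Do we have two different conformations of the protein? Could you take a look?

This is almost certainly an indexing mismatch, with no need for a second conformation. P3₁21 can be indexed in two ways with identical cells, and sets 1 and 3 evidently took one while 2 and 4 took the other. Merging them mimics twinning.

I can't inspect your files here, but the fix is quick. Reindex the unmerged data for sets 2 and 4 with the operator -h,-k,l, or run all four through POINTLESS with set 1 as the reference, then rescale in AIMLESS. Rmeas should return to around 9 or 10% and the warning should vanish, so don't use twin refinement.

If it stays high, check pairwise correlations to confirm that the right sets were reindexed. If you already have a model, use its data as the reference and keep its free R flags.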